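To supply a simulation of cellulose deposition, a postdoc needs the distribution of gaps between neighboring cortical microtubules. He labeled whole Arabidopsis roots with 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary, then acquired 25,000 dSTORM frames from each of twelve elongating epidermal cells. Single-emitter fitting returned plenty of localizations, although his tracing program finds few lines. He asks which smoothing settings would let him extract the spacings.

Smoothing cannot recover positions that were fitted wrongly, and his secondary concentration makes that likely. Because the wall limits TIRF, illumination penetrates the root and lights up unfocused dye as well as autofluorescence. Meanwhile, neighboring dyes on heavily labeled bundles emit together and get fitted as one. Close filaments merge, and the simulation would inherit exaggerated gaps.

I recommend new samples, with step 2 as the decisive change.

1. Fix the roots, lightly digest the walls, and quench autofluorescence for 20 minutes in 1 mg/mL sodium borohydride. Keep the roots whole, since freeze shattering can break the network.

2. Retain the 1 µg/mL primary, but lower the secondary fiftyfold. Apply Alexa Fluor 647 F(ab')2 at 0.04 µg/mL for three hours at 37°C, with parallel batches at 0.02, 0.1 and 0.4 µg/mL. Wash and postfix.

3. Add beads for drift correction and illuminate just below the critical angle. Record 20,000-30,000 frames near 20 Hz, with blinks spanning two to three frames.

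4. Calculate each batch's precision as σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the standard deviation of the point spread function, a the pixel size, N the photons per event, and b the background noise in photons per pixel. The last term can dominate in tissue and must stay.

5. Adopt the most precise condition whose filaments remain continuous. Dilute more if haze or overlap persists, and suspect overdilution or damage if clean blinks trace broken lines.

6. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both can approach 40 nm, and filaments about 70 nm apart should separate.

Support for this dilution is narrow and labs do not all agree, so he should let steps 5 and 6 confirm it for his antibodies. He can then trace filaments and tell the modelers which gaps are too small to measure.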